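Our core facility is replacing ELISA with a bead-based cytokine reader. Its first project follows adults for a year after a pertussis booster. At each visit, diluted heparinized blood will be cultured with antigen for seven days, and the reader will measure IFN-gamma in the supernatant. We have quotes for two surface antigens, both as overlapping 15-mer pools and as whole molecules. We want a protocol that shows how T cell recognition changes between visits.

Start from what the reader measures. Day-7 IFN-gamma is roughly the number of responding cells multiplied by their secretion rate, summed over the week. Specific cells start out rare, so much of the signal depends on proliferation, which needs sustained stimulation.

Diluted blood still contains proteases, which probably destroy short peptides early. Stimulation then fades, and a recognized antigen can give little or no signal, even though the same pool works overnight or with isolated mononuclear cells. Whole protein appears to last longer. Changing the detector cannot recover cytokine that was never made, so the protocol follows from the culture.

1. Order recombinant proteins and use them at every visit. If only peptides are available, switch to overnight blood or ELISpot, which favor circulating effector cells. Extra peptide doses are an untested remedy.
2. Calculate endotoxin exposure as EU/mL = EU/mg × µg/mL ÷ 1,000. Aim below about 0.1 EU/mL, since contamination can inflate responses.
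3. Mix 100 µL of 10 µg/mL protein with 100 µL of blood diluted 1:5 in RPMI with glutamine. This gives 5 µg/mL in 1:10 blood. Pilot this volume, because the approach rests on 1 mL cultures.
4. Include medium, mitogen, a known protein antigen and an irrelevant protein produced the same way. Mitogen alone cannot reveal antigen loss.
5. Incubate for seven days at 37°C in 5% CO₂, harvest, and subtract each donor's background.

The evidence is preliminary, laboratories disagree, and degradation is unproven. Before enrollment, therefore, test the known antigen in both formats, overnight and at seven days, in sensitized and unexposed donors. Peptide responses seen only overnight suggest a format artifact. Protein responses in unexposed donors suggest contamination or cross-reactivity, so set positivity thresholds from those donors. Never rank antigens across formats or drop one solely for a negative week-long peptide result.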